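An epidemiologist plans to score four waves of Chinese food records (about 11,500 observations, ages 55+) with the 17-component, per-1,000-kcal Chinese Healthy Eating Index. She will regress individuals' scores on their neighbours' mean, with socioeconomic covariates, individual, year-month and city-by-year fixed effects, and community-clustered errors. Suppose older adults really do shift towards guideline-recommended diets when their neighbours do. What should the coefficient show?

I first wonder whether the index could manufacture or hide the link. Scoring per 1,000 kcal removes much of the variation in how much people eat, and component caps can hide improvements among those already meeting a target. But the supposed shift is towards the very guidelines that the index rewards. To erase it, nearly all the change would have to fall beyond scoring limits or cancel across 17 components, which seems unlikely. Different weights should mainly change the magnitude.

Next I consider the fixed effects. Individual effects remove stable preferences, and city-by-year effects remove citywide changes, leaving differences in how communities within a city change over time. That requires several communities per city, and the neighbours' mean must exclude the person herself. With few communities, this comparison has a mechanical downward pull that could mask a weak effect. Appreciable imitation, however, makes whole communities move together and should outweigh it.

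Finally, neighbours influence each other simultaneously and share local changes, such as a new market. Clustering the errors does not remove either problem. These could substantially affect the estimate, but would generally push it upwards, so they do not threaten the expected sign.

I would expect a positive coefficient: an older adult's score should rise when the neighbours' mean rises, relative to the citywide trend. That would be consistent with the supposed peer influence, although its size should not be read as the causal effect of a one-point improvement in neighbours' diets.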